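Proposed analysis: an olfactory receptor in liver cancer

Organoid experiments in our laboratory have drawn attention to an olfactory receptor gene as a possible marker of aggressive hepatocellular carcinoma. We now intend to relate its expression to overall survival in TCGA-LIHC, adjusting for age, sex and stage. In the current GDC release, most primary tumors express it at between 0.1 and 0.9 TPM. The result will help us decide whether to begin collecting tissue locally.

Most tumors fall below 1 TPM, which means few reads determine each patient's position. Annotation and read assignment may then matter as much as biology. Another standard pipeline could move roughly a third of patients across the median and either strengthen or weaken the association. That expectation rests on narrow evidence, so we will measure agreement for this receptor before committing to tissue collection.

The current STAR quantification is fixed in advance as primary, and legacy RSEM is the comparator. We will take both from Xena on their supplied log scales and verify provenance, since a second download can simply repeat the first quantification.

Only patients with a primary tumor in both will be included, using the same aliquot where identifiable. We will tabulate rank correlation, Pearson correlation and concordance of median splits. Each measure will then be centered and divided by its standard deviation in those patients, and entered continuously into otherwise identical Cox models containing age, sex and stage.

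The two hazard ratios and intervals will appear beside the agreement figures. If they support different conclusions, STAR remains the headline estimate, flagged as processing-sensitive. Significance in just one model would establish neither that the estimates differ statistically nor that its source is more accurate.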